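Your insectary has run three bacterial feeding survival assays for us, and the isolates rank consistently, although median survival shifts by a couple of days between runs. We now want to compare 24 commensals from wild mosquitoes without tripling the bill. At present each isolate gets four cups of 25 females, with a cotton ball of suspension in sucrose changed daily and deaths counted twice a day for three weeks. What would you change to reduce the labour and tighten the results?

I'd screen all 24 with fewer cups, then confirm only the interesting ones. Use one cup of 25 females per isolate in each of three independent runs, with every isolate in every run. Your shifting medians and stable rankings suggest a batch effect, which this design lets you remove. Include two cups each of sucrose alone and a previously tested reference isolate per run. That makes 84 cups in total, against 96 plus controls for just one run of the present design.

Give every cup a separate cotton of sterile water, away from the sugar and changed with it. When a dense suspension is the only drink, deaths can reflect lack of water as well as infection, making mild isolates look more harmful even if the ranking holds. Sucrose controls miss this because their sugar doubles as clean water. It may matter less at low doses.

Count once a day at a fixed time, during the cotton change. Twice daily adds little over three weeks, unless an isolate kills most females within a couple of days. I'd also stop at day 14 if the curves have separated by then. You can check both changes for free by reanalysing your three runs with daily counts, a day 14 cutoff and single cups, and seeing whether the ranking holds. Water can delay deaths, though, so follow the first new run for all three weeks.

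Preparing and changing suspensions is the other big cost. Feeding bacteria for two days, then using sucrose wick feeders changed twice a week, would save a lot, but it tests the effect of colonisation rather than continuous exposure. Pilot it with a strong and a weak isolate first. If continuous exposure is what matters, keep daily changes, since isolates survive differently in sucrose.

To tighten the results, use females three to five days old, reared at a fixed larval density and randomised from one pool. Harvest cultures at the same growth stage, adjust to a common OD and plate each run's suspensions, because equal OD doesn't mean equal CFUs across species. Code the cups and randomise shelf positions. Report hazard ratios against the reference from a Cox model stratified by run, with cup as a random effect.

The screen will pick out large effects but won't order close neighbours, so retest the best four or five and controls with your existing four-cup design, with and without water, reporting each separately. Water may reduce bacterial intake, so plate about six guts per group from spare cups at 24 to 48 hours. Freeze glycerol stocks now and start each run from them, as wild isolates can change with passage.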